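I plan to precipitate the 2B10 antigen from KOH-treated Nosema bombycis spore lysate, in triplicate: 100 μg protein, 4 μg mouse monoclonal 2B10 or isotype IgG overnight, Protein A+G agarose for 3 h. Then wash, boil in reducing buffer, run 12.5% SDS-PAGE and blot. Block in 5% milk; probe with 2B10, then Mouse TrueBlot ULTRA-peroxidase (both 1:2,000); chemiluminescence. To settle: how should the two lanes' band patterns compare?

Boiling releases the precipitating antibody along with its antigen. Four micrograms of IgG supplies roughly 2.7 μg of heavy chain near 50 kDa and 1.3 μg of light chain near 25 kDa. An antigen making up, say, 0.1 to 1% of the lysate supplies at most 0.1 to 1 μg, so a conventional secondary could give chain bands that obscure or imitate it.

TrueBlot, however, preferentially recognizes native IgG. It will detect the intact 2B10 used for probing while largely ignoring the reduced, denatured chains. Fresh reducing buffer provides roughly micromoles of reductant against less than a nanomole of antibody disulfides, so reduction should not be limiting. Traces of Protein A or G shed from the beads could also bind the probing antibodies, but any such background should be minor and shared by both lanes.

The 2B10 lane should therefore show a band at the antigen's molecular mass, possibly with processed forms, that is absent from the isotype lane. The isotype lane should be essentially blank, and neither should show prominent 50 or 25 kDa antibody bands. Faint bands common to both are background, while a reproducible band unique to 2B10 can be read as its antigen.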